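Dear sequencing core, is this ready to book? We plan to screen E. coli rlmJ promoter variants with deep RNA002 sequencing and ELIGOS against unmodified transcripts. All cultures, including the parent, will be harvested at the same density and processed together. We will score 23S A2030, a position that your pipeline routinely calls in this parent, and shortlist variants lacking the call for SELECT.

Growth stage would be the obvious concern, but your matched harvests cover it. The shortlist also rests on negative results, which mean little wherever an assay cannot see the intact target. A screen of m6A1618, for example, could flag every strain, because that site is normally missed even in wild type. Why it differs from m6A2030 is unknown, and laboratories disagree enough that each site needs checking locally.

For your site, that requirement is already met: this pipeline calls A2030 in this parent. Its disappearance at good coverage is therefore reasonable evidence of reduced RlmJ methylation.

Please book the run as planned. Keep the usual thresholds, list variants without the call as candidate losses or reductions, and take them on to SELECT.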